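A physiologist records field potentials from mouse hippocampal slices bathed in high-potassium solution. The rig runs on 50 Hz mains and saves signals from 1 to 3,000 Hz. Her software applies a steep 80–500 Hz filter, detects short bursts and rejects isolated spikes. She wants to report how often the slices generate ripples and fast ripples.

Question 1. Can she assume that every accepted burst oscillates at 80 Hz or more?

She cannot. Short bursts occupy a wide frequency range, so the upper flank of a large 66 Hz burst passes even a steep filter. Spike rejection keeps it because it really oscillates. Its filtered spectrum lacks the true peak, making it look like a ripple.

Question 2. How should she find each burst's frequency?

She should compute a time-frequency spectrum, such as a Stockwell transform, on one second of unfiltered signal centered on the burst. At the moment the filtered envelope is largest, she searches 60–500 Hz for a peak separated from slower activity by a trough. Starting at 80 Hz would hide the slower peaks again. Raw cycle spacing helps settle doubtful cases.

Question 3. What belongs in her report?

She should give separate rates for gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. Gamma can account for around a fifth of detections in patients, but she must measure its share in slices.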